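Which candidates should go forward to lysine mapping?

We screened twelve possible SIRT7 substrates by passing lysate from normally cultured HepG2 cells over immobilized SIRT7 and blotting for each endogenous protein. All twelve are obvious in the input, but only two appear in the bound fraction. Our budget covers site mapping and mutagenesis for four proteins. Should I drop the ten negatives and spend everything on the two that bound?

Best answer: A sirtuin pull-down reflects the state of each protein at harvest, and a real substrate may by then have lost the acyl group that makes it bind. Input blots do not show this. Your negatives could therefore include efficiently deacylated substrates, while your positives could be partners that bind regardless of acylation. Repeat the screen before choosing.

1. Let the modified forms build up in living cells by applying 10 mM nicotinamide for 24 hours, and keep matched vehicle dishes. This is the essential change, since neither harsher extraction nor inhibitor at lysis restores a lost group. Tune dose and time against acylation, protein abundance and viability.

2. Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Spin at 14,000 × g for 10 minutes. Reserve nuclear extraction for candidates left in the pellet.

3. Mix about 500 µg of each lysate with 30 µg of immobilized SIRT7 overnight at 4°C, adding no NAD⁺. Include tag-only resin for both lysates, and wash five times in lysis buffer.

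4. Calculate bound signal divided by the corresponding input, and look for candidates whose specific capture rises with treatment.

5. Immunoprecipitate the candidates from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. These preserve modifications, although their value during bait binding is untested. Probe for several acyl groups, because propionylation can climb while acetylation stays barely visible.

Favor proteins whose acylation and capture both increase. The approach has only qualitative support from a single enzyme and substrate, so a remaining negative is not excluded. Nicotinamide also affects other sirtuins, and the group that accumulates may not be the one SIRT7 removes. Confirm direct deacylation before paying for mapping.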